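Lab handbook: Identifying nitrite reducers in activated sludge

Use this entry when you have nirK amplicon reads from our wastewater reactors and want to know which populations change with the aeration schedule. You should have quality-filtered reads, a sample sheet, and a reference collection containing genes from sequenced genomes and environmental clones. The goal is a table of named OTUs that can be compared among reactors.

1. Place the references on a protein tree with published clade members. Similar nirK genes occur in unrelated organisms, so plain lineages split the classifier's votes and can leave OTUs named only as Bacteria.
2. Label each gene copy separately, because one organism can carry several clades. Mark doubtful placements as unassigned.
3. Keep clones that fall within clades and pad their missing ranks, since they may be your closest matches.
4. Prefix every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This is the essential step, because it pools votes for a clade even when phyla disagree.
5. Cluster reads with OptiClust at 97%. Greedy clustering can merge distinct sequences, blurring names and reactor differences.
6. Run mothur's classify.seqs on the representatives, starting at a permissive bootstrap cutoff of 50. Report the clade and deepest supported taxon.
7. Classify against identical references without prefixes to measure the gain. Better accuracy is not established, so use held-out references to measure errors and set the cutoff, and confirm important OTUs on the tree.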